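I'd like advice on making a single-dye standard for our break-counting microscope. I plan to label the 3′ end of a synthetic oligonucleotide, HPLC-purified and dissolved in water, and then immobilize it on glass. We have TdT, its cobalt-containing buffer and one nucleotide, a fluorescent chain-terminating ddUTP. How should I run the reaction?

A bulky label that relies on an enzyme makes me ask what else that enzyme could be using, because a rival for a shared partner can suppress the reaction you want. In yeast mismatch repair mixtures, a sensor protein nearly silences the polymerase's background activity, possibly by taking its sliding clamp.

When breaks are counted in cells, natural dNTPs probably beat dye-dUTP to the ends and build dark tails. Hence the dye-rich, 12-hour reactions used there.

This requires a second nucleotide, and your tube has none. Your DNA is purified, and anything TdT adds to it will be the fluorescent terminator. Follow the supplier's ordinary end-labelling protocol at 37 °C, with the usual amounts and time. Stop with EDTA, purify the labelled oligonucleotide as usual and immobilize it.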